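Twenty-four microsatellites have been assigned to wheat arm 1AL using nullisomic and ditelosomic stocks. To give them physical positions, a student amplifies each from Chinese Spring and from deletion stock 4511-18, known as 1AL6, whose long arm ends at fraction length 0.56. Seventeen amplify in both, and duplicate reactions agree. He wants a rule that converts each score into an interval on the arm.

Placing all seventeen below 0.56 could put distal markers in the wrong part of the arm. The reason follows from how each measurement arises.

Let a marker lie at position x, and let b be a line's breakpoint. Microscopy gives b from the shortened chromosome, but PCR samples the whole genome. Thus:

band = (x < b) OR (the sequence survives despite lying beyond b).

A band implies x < b only when the second term is false. Duplicates and arm controls cannot test that term.

Comparing lines can. With simple terminal losses, absence at a larger b implies absence at every smaller b. Anything missing from 1AL3 (0.61) should therefore be missing from 1AL6, yet 1AL6 retains some such markers. The evidence is limited and the mechanism unconfirmed, so test this nesting with several known markers spread across the distal region.

Then derive bins from the consistent lines, 1AL1 (0.17) and 1AL3:

- Presence in both gives 0 < x < 0.17.
- Presence in 1AL3 alone gives 0.17 < x < 0.61.
- Absence from both gives x > 0.61.

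Meanwhile, the seventeen remain "1AL, bin unresolved".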